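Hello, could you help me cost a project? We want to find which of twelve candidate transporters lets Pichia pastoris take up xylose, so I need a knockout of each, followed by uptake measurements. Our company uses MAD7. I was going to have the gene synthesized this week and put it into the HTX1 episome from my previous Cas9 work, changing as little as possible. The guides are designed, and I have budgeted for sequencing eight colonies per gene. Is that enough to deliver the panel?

Eight may be enough, but settle the construct before the budget. Keeping Cas9's SV40 nuclear localization signal on human-codon MAD7 usually yields almost no mutants in Pichia.

Replace it with the signal from Pichia Set7, fused in frame after full-length MAD7 and before the stop codon. Have a human-optimized sequence validated with Set7 synthesized exactly, because a vendor's fresh optimization could cut editing severalfold. Failing that, compare several versions or take the developer's E. coli-optimized gene. Use their E. coli guide scaffold too.

This advice has a narrow evidence base, so try GUT1 first. Check transformant yield against empty vector, screen 40–70 random colonies for weak glycerol growth, and sequence several. If few are edited, revisit the signal and coding sequence as well as the guide.

Then measure the edited fraction p at your targets. Eight colonies succeed with probability 1 − (1 − p)^8, which exceeds 99% at p = 0.5 but is only 34% at p = 0.05. Budget several guides per transporter, and use Cas9 for stubborn genes if licensing permits.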